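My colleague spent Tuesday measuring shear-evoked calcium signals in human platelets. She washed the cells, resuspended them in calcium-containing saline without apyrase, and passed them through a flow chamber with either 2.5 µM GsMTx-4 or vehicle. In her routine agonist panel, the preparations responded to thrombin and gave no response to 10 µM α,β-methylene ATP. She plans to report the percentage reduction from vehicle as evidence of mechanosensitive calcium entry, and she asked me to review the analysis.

The usual approach is to compare GsMTx-4 with vehicle, and its flaw is that 2.5 µM of the peptide also removes about 40% of the calcium response through the ATP-gated channel P2X1. That can inflate the apparent mechanosensitive contribution wherever P2X1 stays functional, as it does in whole blood or in washed platelets protected by apyrase. There, she would need to compare 1 µM NF449 plus GsMTx-4 against NF449 alone, so that P2X1 was blocked on both sides.

Her platelets, however, had no apyrase and did not respond to α,β-methylene ATP. Released ATP has already desensitised their P2X1, leaving no response for the peptide to reduce. NF449 would add nothing, and her analysis should go ahead.

For each donor, she should calculate 100 × (1 − G/C), where G and C are the shear-evoked signals with GsMTx-4 and vehicle. She can report this as the GsMTx-4-sensitive share, with the agonist check in her methods. Piezo1 is the leading candidate, but naming it as the responsible channel would take genetic evidence.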